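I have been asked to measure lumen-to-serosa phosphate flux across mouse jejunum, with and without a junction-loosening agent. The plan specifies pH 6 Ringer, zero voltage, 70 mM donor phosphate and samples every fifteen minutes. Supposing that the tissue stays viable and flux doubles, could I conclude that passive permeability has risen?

I would be reading one route from the combined traffic, which misleads when other routes carry a sizeable share. I am reminded of reporter assays for acid-activated GDF8, where unrelated activity, possibly TGFβ, gets counted as that growth factor.

At 2 mM, I would have that problem. A scarce, saturated carrier can provide much of the flux there, and I would need to reverse the gradient before calling it paracellular. But my donor is at 70 mM. Diffusion grows with concentration while carrier output stays capped, and at this level mouse jejunum passes phosphate about equally in both directions.

I will run the plan as written and divide flux by concentration. A doubling would mean roughly doubled passive permeability under these chamber conditions.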